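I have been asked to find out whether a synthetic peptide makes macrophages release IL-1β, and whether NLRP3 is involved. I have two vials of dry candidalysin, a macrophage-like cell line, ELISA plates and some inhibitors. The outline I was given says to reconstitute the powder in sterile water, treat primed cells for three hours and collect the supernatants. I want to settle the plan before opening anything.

The solvent matters most. In water, this hydrophobic peptide can remain largely as microparticles, so I would underestimate its activity, and engulfed particles could trigger NLRP3 themselves. I will dissolve the powder directly in neat DMSO at 1 mM and test around 1 µM and below, with 1% DMSO in every well. Before naming a pathway, I will inspect the working dilutions at 200× beside vehicle. Other labs report mixed results, so I will make the second vial in water and see whether NLRP3 dependence appears only where particles do.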